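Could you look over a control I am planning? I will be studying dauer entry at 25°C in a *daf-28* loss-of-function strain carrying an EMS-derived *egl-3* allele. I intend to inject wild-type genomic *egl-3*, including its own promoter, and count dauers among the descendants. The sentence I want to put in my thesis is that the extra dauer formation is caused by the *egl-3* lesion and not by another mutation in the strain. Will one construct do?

Yes, it will. Convertase rescue becomes hard to interpret when it is used to name the tissue that normally supplies the enzyme. In this dauer assay, EGL-3 constructs aimed at neurons, gut and even muscle give at least some rescue. Other labs see tightly restricted rescue for other phenotypes, so anyone mapping a site should check several tissues in their own assay.

Your sentence concerns which gene is responsible. Restoring that gene under its own promoter answers the question wherever cleavage takes place.

Inject the genomic fragment with a visible marker and establish two or three independent lines. Raise synchronized broods at 25°C, then compare the dauer fraction of carriers with that of their non-transgenic siblings on the same plates. Run the *daf-28* single mutant in parallel to show the level that complete rescue should approach.

If carriers consistently return toward that level, write that loss of *egl-3* causes the enhanced dauer formation in the *daf-28* background. Go ahead with your single construct.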